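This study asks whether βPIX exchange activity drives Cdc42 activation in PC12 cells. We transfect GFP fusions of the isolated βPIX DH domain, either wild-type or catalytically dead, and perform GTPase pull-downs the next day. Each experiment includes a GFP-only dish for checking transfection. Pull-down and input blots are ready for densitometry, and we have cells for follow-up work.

The usual analysis divides the wild-type signal by the dead-mutant signal, which erases any effect the fragments share. Active non-muscle myosin II inhibits Dbl-family exchange factors (GEFs) by binding their DH domains. Either fragment can compete for myosin and free endogenous GEFs, so both may raise Cdc42-GTP.

GFP alone will therefore be our baseline. For each fragment, we will calculate:

Activation = (pulled-down GTPase / total GTPase) / (the same ratio for GFP alone).

Similar increases at matched expression will suggest a noncatalytic mechanism. Six further steps will support the interpretation.

1. We will list the fragment's binding partners. Competition for a substrate or activator predicts less activity, while competition for an inhibitor predicts more.

2. We will immunoprecipitate endogenous βPIX with an antibody recognizing a site outside the DH domain and blot for myosin IIB. Displacement predicts less myosin per unit of recovered βPIX.

3. We will release GEFs independently with blebbistatin, starting at 50 µM for 30–60 minutes, and look for activation relative to vehicle.

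4. We will assay Rac1 alongside Cdc42, since the responding GTPase can depend on cell type.

5. We will match growth factor exposure and harvest times, because nerve growth factor transiently dissociates the complex within about ten minutes.

6. We will examine causal order. Active Cdc42 also dissociates the complex, apparently through PAK1 and myosin heavy chain phosphorylation. We will ask whether displacement persists with dominant negative PAK1 and whether depleting endogenous GEFs blunts activation. Several knockdowns may be needed.

Evidence for this mechanism is limited, results differ between laboratories, and other explanations remain open. We will measure the effect in our own cultures before invoking it. Our conclusions will not extend to cells where myosin holds little GEF, or to full-length dead βPIX, whose other domains can make it dominant negative.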